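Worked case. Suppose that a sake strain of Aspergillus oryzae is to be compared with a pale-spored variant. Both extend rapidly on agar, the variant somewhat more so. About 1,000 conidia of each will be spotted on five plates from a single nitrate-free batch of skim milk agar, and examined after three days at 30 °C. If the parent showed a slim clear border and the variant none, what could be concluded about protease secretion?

Nitrate can suppress a weak producer's halo, but this medium contains none.

Notice, however, that the result is being formed and covered over during the same interval. Where a spreading source sends an effect ahead of itself, an observer sees only the distance by which the effect is winning. That distance can be zero even when production is substantial.

In this case, the front of protein digestion is racing the hyphal tips. The parent's slim border would mean that digestion was barely ahead, so a little extra growth could erase it with no change in secretion. Calling the variant protease-deficient would therefore be unjustified. Nor would a reading on day two necessarily decide the matter, because young colonies have released little enzyme.

To obtain an interpretable result, exploit the different responses of growth and proteolysis to cold. At 4 °C this fungus essentially stops, whereas its secreted enzymes continue to diffuse and slowly digest milk protein. After the three days at 30 °C, trace each colony's edge and transfer all ten plates to 4 °C for seven days, protected from drying. Verify that the variant stays within its tracing. On day ten, measure the colony diameter C and the outer clearing diameter H, and report both with the halo width, (H − C)/2. A variant that still shows much less clearing after the cold hold is a candidate low secretor, and should go forward to an assay of its culture supernatant.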